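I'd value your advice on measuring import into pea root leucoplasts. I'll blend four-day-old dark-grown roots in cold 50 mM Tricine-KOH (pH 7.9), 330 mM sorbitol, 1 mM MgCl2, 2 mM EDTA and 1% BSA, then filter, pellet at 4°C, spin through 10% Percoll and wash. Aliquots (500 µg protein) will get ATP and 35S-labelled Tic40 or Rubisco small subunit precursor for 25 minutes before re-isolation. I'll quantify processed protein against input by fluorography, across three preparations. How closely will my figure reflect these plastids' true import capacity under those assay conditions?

Your final band depends on the import machinery surviving isolation, the plastids surviving re-isolation, and the label surviving processing.

The first loss can occur in the blender, which mixes plastids with air and with root phenolics, oxidases and peroxidases. The resulting quinones and peroxide attack protein thiols, and envelope translocon components have cysteines whose oxidation inhibits import. Cold slows this, BSA scavenges some phenolics and quinones, and EDTA limits free-metal chemistry, but your buffer contains no reductant. Washing will not reverse the damage, and Percoll will not remove an intact plastid with impaired translocons. Exposure is brief, but these reactions are fast, so I would expect an appreciable loss. All three preparations would share it and could agree closely.

Next, imported protein leaves with any plastids that break or fail to pellet after incubation. Recovering, say, 70% would lower your figure by 30%, because the input standard suffers no such loss. Comparing a stromal marker before and after re-isolation would let you correct for this.

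Finally, cleavage removes any labelled methionines in the transit peptide, including the initiator. Losing one of four would cost 25% of the signal, so correct each protein from its sequence. Count the Tic40 intermediate as well as the mature form, while excluding full-length precursor, which may merely be bound.

I would expect your figure to underestimate true capacity, with oxidation during isolation being the loss that later arithmetic cannot repair. Its size cannot be determined without a comparison. Split one batch of roots between your present buffer and one freshly supplemented with roughly 2 mM ascorbate and 1 mM glutathione or DTT, then wash both into identical import buffer and assay equal amounts of intact plastids. If the protected preparation imports more, as I expect, adopt that buffer and apply the recovery and methionine corrections.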